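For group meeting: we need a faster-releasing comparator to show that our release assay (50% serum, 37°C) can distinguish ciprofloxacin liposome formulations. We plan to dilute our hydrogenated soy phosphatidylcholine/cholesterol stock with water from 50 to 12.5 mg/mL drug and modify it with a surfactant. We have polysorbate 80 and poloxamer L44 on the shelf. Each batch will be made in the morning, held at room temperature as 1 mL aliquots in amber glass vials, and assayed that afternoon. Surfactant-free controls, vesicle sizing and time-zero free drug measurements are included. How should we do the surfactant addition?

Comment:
We need surfactant to enter the bilayer while leaving the drug inside until the assay starts. Hydrogenated soy PC with cholesterol is tightly packed at room temperature and resists insertion, so simply mixing in surfactant may barely change release. Warming would help, but could dump drug before time zero.

Our dilution gives us a gentler way in. Adding water cuts the external osmolarity roughly fourfold, so the vesicles swell and their membranes come under tension, which should make insertion easier. That makes both the diluent and the order important. Isotonic buffer would remove the swelling, while adding concentrated surfactant to undiluted stock would expose unstretched membranes to high local concentrations. The osmotic step could cause some leakage itself, but our surfactant-free controls and time-zero free drug measurements will reveal that.

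Of our two surfactants, polysorbate 80 has an oleoyl chain that can anchor among the lipids and disturb their packing. L44 relies on a fairly short, weakly hydrophobic polypropylene oxide block, so it is more likely to remain in solution or associate loosely and come off in serum. Polysorbate does oxidise and hydrolyse, but a few hours in amber glass with saturated phospholipid gives us little reason to worry. Likewise, same-day use leaves little time for slow leakage, and sizing will show any substantial solubilisation or aggregation.

So we'll dilute with water first and then promptly add aqueous polysorbate 80 while mixing, all at room temperature. For each millilitre, that means 250 µL of stock, 550 µL of water and 200 µL of 1% w/v polysorbate, giving 12.5 mg/mL drug and 0.2% surfactant, with water replacing the last addition in controls. We'll keep the interval before assay the same between batches, since insertion may continue during the hold. We can be fairly confident of faster release, though less sure how much faster, so the first batch will include 0.1% and 0.4% too, letting us pick the fastest that remains well encapsulated.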